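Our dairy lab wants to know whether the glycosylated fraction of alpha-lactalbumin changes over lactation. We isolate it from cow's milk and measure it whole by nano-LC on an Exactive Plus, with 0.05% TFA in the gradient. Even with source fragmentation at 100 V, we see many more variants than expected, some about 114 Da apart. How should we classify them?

Hold off classifying them, because that spacing suggests bound TFA (113.993 Da), which source fragmentation can fail to dislodge even at maximum. Reinject one sample using All Ion Fragmentation at just 10 eV. The collision cell can be far more effective, so expect those peaks largely to collapse into their parents. For nearly adduct-free spectra, also remake both solvents with 0.05% difluoroacetic acid and no TFA, if slightly worse separation is tolerable. Merely cutting back TFA won't do it. I can't promise this for milk proteins, so check against your original settings, including whether sialylated forms survive.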